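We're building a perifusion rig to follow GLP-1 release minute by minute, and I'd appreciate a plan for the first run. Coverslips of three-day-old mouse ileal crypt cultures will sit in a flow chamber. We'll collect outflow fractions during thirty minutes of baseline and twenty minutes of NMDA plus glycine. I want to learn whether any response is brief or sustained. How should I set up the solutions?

Each fraction reflects release from whichever crypts remain on the coverslip, so cell loss could resemble a fading response. Adherent crypt cultures can detach rapidly in the Mg²⁺-free buffer normally used to unblock NMDA receptors, and you should check for this under flow. Perifuse spare coverslips with 0 or 1.2 mM Mg²⁺ at identical flow, temperature and pH, counting marked fields before and afterwards. If only zero magnesium strips them, try the lowest concentration they withstand, remembering that residual block can hide responses. If zero is essential and they won't hold, perifuse GLUTag cells, checking them under flow first.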